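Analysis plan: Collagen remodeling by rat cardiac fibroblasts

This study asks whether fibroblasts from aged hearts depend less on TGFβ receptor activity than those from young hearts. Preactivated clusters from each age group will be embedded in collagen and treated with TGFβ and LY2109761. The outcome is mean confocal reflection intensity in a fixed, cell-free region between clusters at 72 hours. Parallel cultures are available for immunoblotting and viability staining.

Age groups will be compared only after the inhibitor has been titrated against remodeling in each. LY2109761 can suppress remodeling near 2 µM but stimulate it through MEK–ERK at 20 µM, despite silent SMAD and normal viability. A single high dose could therefore mimic receptor independence. Evidence for these concentrations is limited to human dermal cells, so the rat window may differ.

Gels will receive 0, 0.25, 0.74, 2.2, 6.7 or 20 µM, followed 90 minutes later by TGFβ or carrier. DMSO will be constant and will not exceed 0.2%.

Provided that the TGFβ signal (T) clearly exceeds vehicle (C), inhibition will be (T − D)/(T − C), where D is the combined treatment. Individual doses will be plotted before any monotonic fit. Doses at which inhibition reverses, or drug alone exceeds vehicle, will be reported but will not count as evidence of independence.

The comparison will use the lowest dose that silences SMAD and reduces remodeling without raising cell death or phospho-ERK relative to total ERK. Failure to find such a dose in either group will be reported with the full curve.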